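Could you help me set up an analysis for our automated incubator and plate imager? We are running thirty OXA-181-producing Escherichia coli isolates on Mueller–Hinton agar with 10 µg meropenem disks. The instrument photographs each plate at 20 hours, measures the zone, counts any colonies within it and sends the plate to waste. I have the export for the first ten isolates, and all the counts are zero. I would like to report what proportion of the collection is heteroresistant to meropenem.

Those counts arise when surviving cells grow into colonies large enough for the camera to see. OXA-181 is an OXA-48-like enzyme, and in such producers colonies can be invisible at 20 hours yet appear by 40. Your instrument discards the plates too early to support a negative, so mark the first ten isolates as undetermined and repeat them under this plan.

1. Keep your agar and meropenem disks. Load a susceptible control with each batch and, if available, add a disk holding 10 µg meropenem plus 5 µg avibactam.
2. Incubate at 37 °C, and capture images, diameters and counts at 18–20 hours. Assign susceptibility categories from these diameters only.
3. Make the essential change: have the instrument retain every plate, control included, and image it again at 40 hours in total. Compare the paired images yourself, as late colonies may be sparse.
4. Accept a batch only if the control zone remains empty, which argues against simple drug decay. Otherwise, rerun it.
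5. Compare the two disks by colonies, since their zones may be almost the same size. Growth confined to the plain meropenem zone points to an avibactam-sensitive enzyme. This comparison is uninformative for isolates that also make a metallo-beta-lactamase.
6. Call an isolate positive if either image shows discrete colonies in the zone that prove to be E. coli, and note when they appeared. Call it screen-negative only if it is clear at 40 hours, and resistant if it has no zone.

Report the proportion as screen-positive by 40 hours, and give carbapenemase status separately. Subpopulations below roughly one cell in 100,000 may escape detection, so a negative neither excludes heteroresistance nor predicts successful treatment.

The best duration is not established, and enzyme destroying nearby drug could help late colonies grow. Verify positives with population analysis profiling and by comparing colony and parent minimum inhibitory concentrations. Do so promptly, before resistance can fade on drug-free medium.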